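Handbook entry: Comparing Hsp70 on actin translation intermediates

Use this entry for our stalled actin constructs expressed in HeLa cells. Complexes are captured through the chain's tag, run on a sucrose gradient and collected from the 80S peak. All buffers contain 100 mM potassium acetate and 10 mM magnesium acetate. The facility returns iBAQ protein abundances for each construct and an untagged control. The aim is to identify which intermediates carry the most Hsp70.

These samples come from the 80S peak and stay in mild buffer. Hsp70 can acquire new ribosomal binding sites when high salt pulls off the 40S, but here the subunits remain joined. Follow the standard calculation.

1. Confirm enrichment over the untagged control, because beads retain some Hsp70.
2. Divide Hsp70 iBAQ by the average 60S protein iBAQ, because ribosome yields differ.
3. Rank the constructs using replicate means and their spread, because small differences may be noise.
4. Read the values as conservative estimates of engagement, because chaperones can dissociate during centrifugation.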